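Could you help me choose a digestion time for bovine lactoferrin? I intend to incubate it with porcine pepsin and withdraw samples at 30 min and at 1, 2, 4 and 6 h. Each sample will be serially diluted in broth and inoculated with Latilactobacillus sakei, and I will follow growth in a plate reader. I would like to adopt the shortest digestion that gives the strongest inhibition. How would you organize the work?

Each point in your time course will come from a sample that has been digested and then stopped, so its potency reflects both treatments. The customary stop is 80 °C for 15 min. For at least one L. sakei strain in broth, that leaves the digest about twentyfold less potent than raising the pH does. Heated samples could all fall outside your dilution range, leaving nothing to rank. Nor can you correct them with one multiplier, because the gap may vary with digestion time.

I would proceed as follows.

1. Prepare 5% (w/v) lactoferrin at pH 3.0 and take an undigested sample. Add porcine pepsin at 3% of the protein mass and hold the mixture at 37 °C.
2. Stop each timed sample as soon as you withdraw it by gradually stirring in 1 M NaOH until it reaches pH 8.0. Pepsin is inactive there, so leave out the heating. This step matters most.
3. Record the NaOH added. Bring all samples, including the undigested one, to the same pH, salt content and protein concentration.
4. Prepare a blank with pepsin and matching salt but no lactoferrin. Neutralization makes salt, and you need to see that the blank permits growth.
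5. Test twofold dilutions of each whole, unfractionated sample alongside growth and sterility controls. Read the minimum inhibitory concentration (MIC) as the lowest concentration that prevents growth at a fixed reading time.
6. Repeat the time course with independent digests, and give little weight to a difference of one dilution.

Keep the undigested sample in the comparison, because a pH-stopped 4 h digest can be expected only to match intact lactoferrin against L. sakei. Among the pH-stopped digests, adopt the earliest time whose MIC is consistently within twofold of the lowest.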